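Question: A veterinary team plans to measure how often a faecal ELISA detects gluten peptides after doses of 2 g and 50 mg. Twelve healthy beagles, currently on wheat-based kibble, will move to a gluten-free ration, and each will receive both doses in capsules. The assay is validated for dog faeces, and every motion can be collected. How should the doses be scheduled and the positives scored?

Model answer: Interference from canine faeces would be the usual concern, but the assay is validated for this material. The difficulty is that several exposures in one animal share a readout. Where output is sporadic, a gap looks like an ending, and stragglers from an old exposure are counted towards a new one. Both the kibble and the 2 g could thus inflate detection of 50 mg.

In human adults, gram doses can yield positives a week or more later, following several negative days, possibly through gut retention or patchy distribution in stool. Concentrations resemble those from a recent small dose. Negatives therefore cannot prove clearance, and a positive inside two excretion windows has no certain source. Dogs may do likewise, but this needs checking.

Begin with two gluten-free weeks, an untested margin, and also require negative faeces. Give 50 mg first, leaving at least four days before 2 g. Homogenise every motion and test two aliquots. Provisionally borrow the human windows, 0.5–3 days for 50 mg and 0.5 to at least 8 days for 2 g. Check them by postponing each dose in some dogs while sampling on the same schedule, which should expose late shedding from the preceding exposure. Lengthen the windows if it appears, and score any positive lying within two of them as indeterminate.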